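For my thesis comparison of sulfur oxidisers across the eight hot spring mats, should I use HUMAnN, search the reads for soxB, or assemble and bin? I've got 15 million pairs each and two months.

Search the reads, using soxB plus a few other markers. That answers your question most directly and should take about two weeks. HUMAnN is a poor fit because many hot spring organisms are thinly represented in its references, while binning at your depth will mostly recover the abundant members.

I'd do it this way:

- Trim with fastp, then run DIAMOND blastx in sensitive mode against a sulfur database such as SCycDB. Start with an E-value of 1e-5, 50% identity and 30 aligned amino acids, and include related proteins as decoys, particularly 5'-nucleotidases for soxB.

- Add sqr, reverse dsrAB, the sulfur-oxidising hdr genes and sor. Searching soxB alone misses archaeal oxidisers such as the Sulfolobales, which matters especially in hot, acidic springs. Report each marker separately, as sqr also serves in detoxification.

- Check the hits on reference trees, especially dsrAB, since mats often contain sulfate reducers with the reductive form.

- Normalise by gene length and genome equivalents, using single-copy genes or MicrobeCensus, and report copies per genome.

- Compare soxB with its partners soxA and soxY, and dsrA with dsrB, since false or missed matches can distort any one gene. Allowing for extra copies, partners should roughly agree in abundance, taxa and trend before you claim that mats differ. If they don't, recheck the hits and references.

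Your depth is adequate. With 150 base reads and genomes around 3 Mb, a soxB carrier making up 1% of cells should contribute roughly 150 reads before filtering. Treat counts below about 20 as imprecise.

Meanwhile, assemble each mat with MEGAHIT and add the verified sulfur proteins to your database before the final search. This is the best way to catch divergent local lineages. If your thesis needs to say which organisms carry the pathways, allow two more weeks for MetaBAT2, CheckM2 and GTDB-Tk, but keep the reads as your abundance measure. HUMAnN is only worth adding if you also need a broad metabolic overview.

With one metagenome per mat, present trends with temperature, pH or sulfide as exploratory, and describe the results as genetic potential. Take one mat through the whole analysis first, and stop analysing by week five so that you have time to write.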